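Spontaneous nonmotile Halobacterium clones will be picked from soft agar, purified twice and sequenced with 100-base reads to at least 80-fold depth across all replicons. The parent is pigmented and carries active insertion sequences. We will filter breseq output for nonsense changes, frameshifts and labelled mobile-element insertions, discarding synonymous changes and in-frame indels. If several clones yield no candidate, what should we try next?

Deeper sequencing is the customary suggestion, but 80-fold coverage throughout leaves little to gain.

Notice instead that the filter trusts labels assigned without any read crossing a large insert from end to end. Where the insert is a repeated sequence, the label can cover just a sliver of the event, probably because the remaining reads are absorbed by other copies. In this screen, the sliver would be the host bases doubled during transposition. If there are nine of them, the filter sees an in-frame indel and throws away the very knockout you want.

Because breseq can report a complete element insertion solely as its target duplication, the next place to look is the discarded calls.

1. Recover entries such as "(9 bp)1→2". Regard all those of about 8–11 bp as probable insertions, starting with any in or near motility and chemotaxis genes.
2. View the raw reads, including mates and clipped ends. Look for each flank joining a different end of one element, as opposed to two adjacent copies bounded by unique sequence.
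3. Amplify each candidate from mutant and parent with unique outside primers. Allow extension for several kilobases, since insertions usually add 0.5–2 kb and occasionally more than 3 kb.
4. Sanger-sequence both ends of any enlarged product to identify the element, and restore that locus to the candidate list as interrupted.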